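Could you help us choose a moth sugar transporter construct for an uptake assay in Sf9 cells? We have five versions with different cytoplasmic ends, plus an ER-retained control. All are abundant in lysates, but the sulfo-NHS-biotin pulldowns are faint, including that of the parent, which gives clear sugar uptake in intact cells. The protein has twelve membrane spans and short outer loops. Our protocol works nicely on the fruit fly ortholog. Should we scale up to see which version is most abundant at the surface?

Your parent transports sugar into intact cells yet barely labels, so some of it is at the surface and the reagent may be missing it. Sulfo-NHS-biotin needs accessible amines, which short loops may not provide. The fly protein cannot vouch for yours, since even close orthologs can label very differently. Scaling up will not improve labeling efficiency.

1. Inspect predicted structures of your exact constructs. Disregard external lysines that are buried, salt-bridged or next to the bilayer. Keep biotinylation only if exposed ones remain in every version and the parent labels well above the retained control. Poor access is only a hypothesis, but a failed control comparison is reason enough to switch.
2. In that event, fuse mCherry to each C terminus and coexpress a plasma membrane marker such as EGFP-CAAX, checking that it outlines your Sf9 cells. Include the parent and retained control every time.
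3. Collect confocal sections with a sharp cell edge. Select cells without knowing the construct, and hold acquisition settings and threshold rules constant.
4. Calculate a thresholded Manders coefficient for each cell. Sum the marker intensity in pixels where both colors pass threshold, then divide by the summed intensity of all marker pixels that pass threshold.
5. Verify that the controls separate in your cells, and use their spread to choose the sample size. Rank constructs by their means over independent transfections. The method is not validated for fine ranking, so gaps within replicate variation are ties.
6. Isolate plasma membranes from the best candidates and blot them, normalizing to Na/K-ATPase with an antibody that recognizes the insect protein. Run the retained control and an ER marker too, because contaminating organelles contribute signal.

Keep any construct that imaging and fractionation both support, however faint its pulldown. Then measure its uptake directly, because overlap proves neither membrane insertion nor activity.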